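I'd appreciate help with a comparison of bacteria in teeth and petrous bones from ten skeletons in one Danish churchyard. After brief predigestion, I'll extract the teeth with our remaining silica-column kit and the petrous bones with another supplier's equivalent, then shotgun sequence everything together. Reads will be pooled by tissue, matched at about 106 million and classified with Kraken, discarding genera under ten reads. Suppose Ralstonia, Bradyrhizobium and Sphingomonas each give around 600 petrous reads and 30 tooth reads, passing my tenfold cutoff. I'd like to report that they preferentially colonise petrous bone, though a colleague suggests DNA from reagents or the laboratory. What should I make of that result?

Let's imagine we report preferential colonisation and it proves wrong, although the sequencing was shared, the depths matched and both cutoffs were passed. Working backwards, we need a step that treated the tissues differently, and we find it at extraction. Every tooth met one supplier's columns and buffers, and every petrous bone met another's. Tissue and kit are completely confounded.

Could that difference be large enough? We have 600 reads in 106 million, about six per million, against 0.3 per million in teeth. Trace reagent DNA can easily supply that much, and kits can differ more than twentyfold in particular contaminants. Ralstonia, Bradyrhizobium and Sphingomonas are all classic reagent contaminants. Background shared by both workflows would tend to appear in both tissues, but kit-specific background passes straight through our tenfold filter. Predigestion cannot remove DNA added afterwards.

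These genera also live in soil and water, so real colonisation is possible. However, pooling hides whether the pattern recurs across ten skeletons or comes from one extract.

Your colleague is probably right, and the likeliest source is the petrous kit, so we shouldn't report a tissue preference. We should separate the reads by specimen, sequence extraction blanks from both kit lots if any reagent remains, and re-extract both tissues from several skeletons using one lot. If the excess follows the kit, we have contamination. Fragment lengths and terminal deamination may help, although recent colonisers would also lack damage. Only an excess that persists with matched extraction, well above the blanks, would support colonisation.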